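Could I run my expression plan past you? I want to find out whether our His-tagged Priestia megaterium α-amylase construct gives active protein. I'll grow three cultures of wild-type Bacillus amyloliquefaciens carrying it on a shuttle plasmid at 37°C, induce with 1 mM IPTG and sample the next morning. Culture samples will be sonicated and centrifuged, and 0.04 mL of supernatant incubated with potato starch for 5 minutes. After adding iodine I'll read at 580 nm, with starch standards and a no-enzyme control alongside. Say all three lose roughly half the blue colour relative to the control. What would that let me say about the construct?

Losing half the blue colour suggests that something in the supernatant has shortened the starch chains. The difficulty is identifying the source, because the no-enzyme control lacks everything contributed by the host and medium as well as the recombinant protein.

The main risk is the host's own starch-degrading activity. This would matter if it could digest a substantial share of the starch in five minutes, and here that is very likely. Wild-type Bacillus amyloliquefaciens secretes its own potent α-amylase and is an industrial source of that enzyme. An overnight culture gives it time to accumulate, and sonicating and centrifuging the culture leaves it in the assayed supernatant. Washing the cells first would reduce this background, but could also discard the recombinant enzyme if it is secreted. All three cultures share the same native enzyme, so their agreement does not help.

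A lesser risk is that reducing substances in the sample consume iodine and fade the colour without hydrolysis. They would have to consume much of the reagent, which is unlikely with a small sample and excess iodine unless the buffer contains appreciable reducing agent. A time-zero blank, with sample added after the reaction is stopped, would reveal this.

The result would therefore show that the cultures contain starch-degrading activity, but would not establish that the construct makes active protein. Cells with no insert would probably fade the colour too. The cleanest remedy is to express the construct in an amylase-negative host, such as a Bacillus subtilis amyE deletion strain, alongside an identically induced empty-vector control. If the present host must be kept, purify the His-tagged protein on nickel resin from both cells and medium, confirm it by anti-His blot, and compare its activity with a mock purification from empty-vector cultures. Activity that follows the tagged protein and is absent from the mock eluate could then be credited to the construct.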